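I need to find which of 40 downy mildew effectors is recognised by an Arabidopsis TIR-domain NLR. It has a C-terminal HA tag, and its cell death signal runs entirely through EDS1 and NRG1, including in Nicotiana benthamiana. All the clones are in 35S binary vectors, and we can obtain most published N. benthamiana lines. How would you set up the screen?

Moving a receptor between species gives it unfamiliar partners, and unfamiliar partners are sometimes activated when there is nothing to detect. Foreign sensors that use NRC helpers can do this to N. benthamiana's NRCs, making every effector seem a hit, even at reduced expression. The answer for those is an nrc2/3/4 plant supplied with a quiet NRC from the donor species.

For that to happen, though, the receptor must signal through NRCs. Yours uses EDS1 and NRG1, so exchanging NRCs would achieve nothing.

Use ordinary wild-type plants. Co-infiltrate the receptor with one effector per spot, starting at an OD600 of 0.2, and score at three days. Include the customary receptor-only, effector-only and known positive spots, then repeat any hits on fresh wild-type leaves.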